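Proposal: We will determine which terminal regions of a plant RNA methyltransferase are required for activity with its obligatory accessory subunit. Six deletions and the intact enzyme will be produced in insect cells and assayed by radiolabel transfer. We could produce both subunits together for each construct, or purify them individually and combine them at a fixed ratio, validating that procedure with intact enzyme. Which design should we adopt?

Review: The fixed ratio is attractive, but it requires each fragment to fold away from a subunit on which it depends. A compromised protein may lean heavily on nearby molecules, so isolation tends to exaggerate its defect. A mutant of the gene activator EWS/FLI illustrates the pattern: almost silent on a lone DNA repeat, it works on the natural promoter containing that repeat, possibly because other factors assist it. The normal protein works on both, giving no warning.

In your design, the accessory subunit is the potential helper and intact enzyme the falsely reassuring control. Your map could show too many essential regions.

I can only suspect this for your methyltransferase. However, a truncated enzyme can bind a separately purified partner without becoming active, yet function when the two are co-expressed, probably because the partner protects it from aggregating as it is made.

Please adopt joint production for all seven constructs, retaining mixing as a comparison. Isolate complexes through a tag on the undeleted end, gel filter them, and titrate in extra subunit to a plateau. Express each rate per enzyme relative to intact enzyme from the same route. Propose that a region is required only if both routes fail despite formation of a soluble, unaggregated complex.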